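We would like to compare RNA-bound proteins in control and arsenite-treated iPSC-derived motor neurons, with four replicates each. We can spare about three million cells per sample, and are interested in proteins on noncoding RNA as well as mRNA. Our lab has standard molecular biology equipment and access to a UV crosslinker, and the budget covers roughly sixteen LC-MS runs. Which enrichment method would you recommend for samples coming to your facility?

I would use orthogonal organic phase separation (OOPS), which captures proteins on both coding and noncoding RNA. With three million cells, crosslink with mild formaldehyde, which should recover much more protein than UV.

1. Wash the attached neurons with PBS, fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes and lyse in 1 mL TRIzol.
2. Purify the interphase through three separations, precipitate, resuspend and heat at 95 °C for 20 minutes. Digest with RNase A/T1, then extract again and precipitate the released proteins from the organic phase.
3. Submit eight enriched samples and eight matched total proteomes, saving 5 to 10% of each lysate beforehand, to distinguish changes in binding from abundance.

The gain is uncertain in neurons, so pilot on spare cells against UV (254 nm, 400 mJ/cm²), with uncrosslinked and no-RNase controls. Check by silver stain and blot that HuR is recovered and histone H3 and actin are excluded. Process control and arsenite pairs together. Formaldehyde can capture indirect partners, so confirm key hits with UV. If glycoprotein background is troublesome, silica-based capture is a good alternative.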